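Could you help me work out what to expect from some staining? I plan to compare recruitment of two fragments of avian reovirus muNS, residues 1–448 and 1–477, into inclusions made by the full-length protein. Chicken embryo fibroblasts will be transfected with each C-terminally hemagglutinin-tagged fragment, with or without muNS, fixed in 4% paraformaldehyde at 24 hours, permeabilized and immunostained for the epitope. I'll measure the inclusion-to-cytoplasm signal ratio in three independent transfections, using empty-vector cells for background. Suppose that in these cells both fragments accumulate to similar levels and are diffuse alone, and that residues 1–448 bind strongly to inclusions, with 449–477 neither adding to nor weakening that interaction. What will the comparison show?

The two fragments should be recruited strongly and to about the same extent. With full-length muNS present, the hemagglutinin signal for both 1–448 and 1–477 will concentrate at the cytoplasmic inclusions, giving inclusion-to-cytoplasm ratios well above one. Without muNS, both will stain diffusely, and empty-vector cells will show only background.

The ratio reflects how a fragment partitions between inclusions and the surrounding cytoplasm, which depends mainly on its affinity, its concentration and the available binding sites. Both fragments contain the strongly binding 1–448 region, they accumulate to similar levels, and they are offered the same scaffold. Since residues 449–477 neither help nor hinder, nothing should separate them systematically. Their diffuse distribution when expressed alone also means that the bright bodies reflect recruitment by muNS and not self-aggregation.

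One might wonder whether the C-terminal tag could mask a neighbouring binding surface, since it follows residue 448 in one construct and residue 477 in the other. To change the comparison, it would have to block the binding of the shorter fragment or hide a contribution from the extra segment. The hemagglutinin epitope is only nine residues long and is generally flexible, and on your premises 1–448 binds strongly in these cells and the extra segment has no contribution to hide. The tag is therefore no reason to expect a different outcome.

Individual cells will vary with expression level and inclusion size, so subtract the empty-vector background, average the ratios within each transfection, and compare the three transfection means for each fragment. They should overlap, with any difference being small beside the enrichment over cytoplasm. You would read this as showing that residues 1–448 are sufficient for recruitment into muNS inclusions, and that extending the fragment to residue 477 gives no detectable improvement.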